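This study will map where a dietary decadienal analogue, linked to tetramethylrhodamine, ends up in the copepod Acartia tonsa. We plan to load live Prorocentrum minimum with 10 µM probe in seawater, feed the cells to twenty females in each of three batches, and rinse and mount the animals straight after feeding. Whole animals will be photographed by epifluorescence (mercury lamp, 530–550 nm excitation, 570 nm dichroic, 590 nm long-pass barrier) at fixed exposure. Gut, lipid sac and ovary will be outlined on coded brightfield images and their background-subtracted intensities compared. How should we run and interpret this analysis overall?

The alga is meant to be a carrier, but it is also a fluorescent particle. Prorocentrum minimum contains peridinin, which absorbs well into the 530–550 nm band and passes that energy to chlorophyll a, emitting near 675 nm. A 590 nm long-pass filter transmits this emission along with the rhodamine signal, while cutting off the dye's peak near 575–580 nm. Chlorophyll breakdown products in the gut also fluoresce red.

To mislead, pigment need only be comparable in brightness to the probe. That is likely in animals mounted straight after feeding, whose guts are packed with algae. Subtracting background from outside the animal will not remove it, and in a whole mount the gut's glow can spread into outlines of the neighbouring ovary and lipid sac. Fixed exposure and coding preserve this error unchanged.

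The rinse removes external probe but leaves the meal inside, so even genuine rhodamine in the gut may be unabsorbed. The label also changes the aldehyde's size and polarity enough to influence its destination, which matters when attributing tissue signal to the aldehyde group.

As planned, the gut will probably look bright with or without probe, and the organ ranking cannot be read as probe distribution. Replace the barrier with a band-pass filter of roughly 575–615 nm, which excludes most chlorophyll emission, and image females fed unlabelled Prorocentrum at identical settings to confirm this and obtain a baseline for each organ. Wash the loaded algae before feeding, and add a group given an unreactive rhodamine analogue. Allow a few hours on unlabelled food to displace the labelled meal, followed by gut clearance before mounting. Then compare each organ's excess over its matched control, using optical sections where organs overlap. Only signal that survives these steps indicates tissue accumulation, and only a difference from the dye control, allowing for prey loading, points to the aldehyde group.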